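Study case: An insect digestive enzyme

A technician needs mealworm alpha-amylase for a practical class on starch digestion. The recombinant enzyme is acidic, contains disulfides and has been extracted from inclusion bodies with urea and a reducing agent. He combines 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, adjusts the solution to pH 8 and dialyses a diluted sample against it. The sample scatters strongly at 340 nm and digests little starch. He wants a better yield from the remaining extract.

**1. Which routine action might have lowered his yield?**

The final pH adjustment might have done so. Left alone, the free base makes this buffer roughly pH 10–10.5. Such alkalinity may strengthen repulsion between chains and help wrong disulfides rearrange, so acid can weaken the protection even though all the arginine remains.

**2. What should he do before using more than a little extract?**

He should prepare phosphate and salt at pH 8.0, add 8.71 g/L free base last, and divide the solution. One part stays untitrated, while the others are lowered to pH 9 and 8 with HCl. Small samples, at no more than 0.5 mg/mL, go into separate cold baths for about 16 hours, followed by 6–12 hours in fresh buffer.

**3. How should he choose, and why can he not assume that higher is better?**

He should choose the greatest total starch-digesting activity at a common assay pH, since clear samples can be inactive. The supporting evidence is slight, many proteins fold well near pH 8, and prolonged alkalinity causes chemical damage. Known alkali sensitivity would rule the approach out.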